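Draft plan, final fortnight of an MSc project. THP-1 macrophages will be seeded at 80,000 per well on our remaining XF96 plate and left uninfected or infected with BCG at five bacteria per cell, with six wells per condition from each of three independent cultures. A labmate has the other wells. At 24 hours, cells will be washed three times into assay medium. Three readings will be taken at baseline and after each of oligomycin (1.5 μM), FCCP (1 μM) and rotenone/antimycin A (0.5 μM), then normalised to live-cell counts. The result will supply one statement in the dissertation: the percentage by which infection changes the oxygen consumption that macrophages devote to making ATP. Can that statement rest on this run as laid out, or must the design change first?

The quantity I need is the fall in oxygen consumption after oligomycin, per live cell, in infected versus uninfected wells. My first worry is that BCG respires too. Each infected well receives 400,000 bacteria, and washing won't remove those already internalised, so some baseline signal could be bacterial. But I am taking a difference within each well. Oligomycin at this dose blocks the mitochondrial ATP synthase and should do little to intact mycobacteria inside cells, so their consumption appears on both sides and cancels. It could contaminate the raw baseline or the residual after rotenone and antimycin, but my statement uses neither alone.

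What about the drug doses? An untitrated 1 μM FCCP might miss maximal respiration, but it goes in after the readings I need. Oligomycin at 1.5 μM is normally saturating for these cells, and three readings will show whether the response has levelled off. Blocking the synthase raises membrane potential and slightly increases leak, so the fall somewhat underestimates ATP-linked consumption. That is part of the standard definition, though, and no reason to redesign.

Infection could kill or detach macrophages, especially with three washes, and that would mimic lower respiration per well. Normalising to live-cell counts already deals with this. Uptake will also be uneven, but I am asking about the infected culture as a whole, so a population average is what I want. A shift towards glycolysis doesn't undermine it either, because I am claiming a change in oxygen used for ATP, not in total ATP production.

Is one plate enough? I need 36 wells, and both conditions from each of three independent cultures share the same cartridge and run. That gives me three paired biological comparisons. A small effect may have a wide interval, but I can still estimate it honestly.

I am confident the statement can rest on this design, so I'll run it as laid out and report the percentage change in oligomycin-sensitive oxygen consumption per live cell, as the mean of the three cultures with its uncertainty.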